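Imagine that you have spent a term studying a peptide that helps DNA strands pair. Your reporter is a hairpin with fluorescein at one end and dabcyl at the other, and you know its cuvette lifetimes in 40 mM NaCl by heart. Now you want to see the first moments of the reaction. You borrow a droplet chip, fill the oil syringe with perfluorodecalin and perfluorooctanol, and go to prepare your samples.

Which buffer do you reach for? Make a fresh one with 150 mM NaCl, and use it for all the aqueous syringes. In these droplets, your familiar low-salt recipe can warp the decay, although a cuvette salt series would give no warning. You might expect salt to screen repulsion and drive DNA onto the interface, but that predicts the wrong trend. Adding salt removes the distortion. The number comes from just one system, so compare droplet and cuvette decays yourself, go higher if they differ, and confirm that your peptide still binds.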